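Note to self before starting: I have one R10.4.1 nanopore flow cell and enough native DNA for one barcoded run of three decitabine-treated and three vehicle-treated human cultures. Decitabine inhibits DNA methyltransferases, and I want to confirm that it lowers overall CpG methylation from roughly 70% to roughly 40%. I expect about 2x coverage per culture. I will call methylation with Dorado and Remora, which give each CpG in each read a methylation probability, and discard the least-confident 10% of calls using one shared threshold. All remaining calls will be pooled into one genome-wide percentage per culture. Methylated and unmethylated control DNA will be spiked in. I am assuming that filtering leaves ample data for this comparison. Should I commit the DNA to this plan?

Two-fold coverage sounds thin, so let's start there. The human genome has roughly 28 million CpG sites, which gives you around 50 million calls per culture after filtering. That would be poor for individual sites, but for one pooled percentage, even a tenth of that yield would leave sampling error negligible.

What you haven't measured is whether the discarded calls resemble the retained ones. Suppose they don't. I know that decitabine is incorporated into DNA as a cytosine analogue, and it could disturb the pore signal in ways the caller never learned. Patchy methylation after treatment might also be harder to call. Your shared threshold would then remove more calls from treated cultures, possibly favoring one methylation state, while the uniform, drug-free spike-ins looked perfect.

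Could that manufacture your result? Let's make it as bad as possible. With similar yields per culture, putting every discarded call in the treated group removes 20% of its data. If the drug did nothing and every lost call was methylated, 70 methylated calls in 100 would become 50 in 80, or 62.5%. That is nowhere near 40%. Going the other way, a true 40% that lost only unmethylated calls would become 40 in 80, or 50%, still well below vehicle. So filtering could shift the estimate, but it can neither create nor erase a thirty-point drop.

Confidently wrong calls would escape that arithmetic, though. For the analogue to fake the effect, it would have to corrupt over four in ten methylated calls. Decitabine works by trapping the methyltransferase at sparse incorporation sites, so damage on that scale seems far less plausible than real demethylation. Ordinary calling errors should affect both groups similarly, and your spike-ins will show their approximate size. Running everything together also removes differences between flow cells, and three cultures per group should resolve a change this large.

I'm confident the plan can tell you whether methylation falls by roughly the amount you expect. Commit the DNA and run it as it stands.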